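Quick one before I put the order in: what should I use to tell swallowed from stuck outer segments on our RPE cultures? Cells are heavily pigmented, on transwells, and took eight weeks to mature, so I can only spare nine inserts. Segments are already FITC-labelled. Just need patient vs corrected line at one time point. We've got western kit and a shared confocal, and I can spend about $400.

Order an unconjugated rabbit anti-FITC antibody and, if needed, a far-red secondary, which should roughly fit your budget. Without permeabilization, stuck segments become double-labelled and swallowed ones stay green only.

Use four inserts per line, feeding about ten segments per cell for four hours with your usual serum or MFG-E8. Wash, stain live on ice with the primary, then fix in 4% paraformaldehyde and add secondary. Use the ninth as a short-pulse control, where nearly everything should be double-labelled.

Melanin can hide internal FITC, so halve the membranes before staining and freeze one half. If pigmentation differs between lines, blot those for rhodopsin to check total load. Stripping surface segments with EDTA before freezing instead estimates the internal pool.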